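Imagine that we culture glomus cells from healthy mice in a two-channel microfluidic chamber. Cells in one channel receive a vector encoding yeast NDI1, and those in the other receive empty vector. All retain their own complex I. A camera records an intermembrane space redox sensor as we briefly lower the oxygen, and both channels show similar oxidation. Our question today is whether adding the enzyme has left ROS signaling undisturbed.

Before you answer, ask which way the added enzyme points. NDI1 works on the matrix side of the inner membrane, and our sensor sits on the other side. We have yet to look where a disturbance is most likely.

Ordinarily, matrix ROS falls when these cells run short of oxygen. With NDI1, it rises. We think reduced ubiquinone piles up, leaving NDI1 holding electrons that leak to the remaining oxygen. Some of the resulting peroxide may drift outward and produce a perfectly familiar trace. Keeping complex I does not prevent the reversal, because NDI1 appears to override it. Nor should you trust NDI1's reputation for lowering ROS when downstream electron flow slows.

So what do we do? First, and above all, we put roGFP in the matrix in both channels. Second, we use vectors without a GFP marker, whose light would mix with the sensor's.

Third, we film each cell before, during and after exposure to roughly 15 mmHg oxygen. We subtract background and divide fluorescence excited at 400 nm by fluorescence excited at 484 nm. From the ratio at the end of hypoxia, we subtract the starting ratio. A positive answer means oxidation. We wait for recovery, then challenge the sensor with 0.1 mM hydrogen peroxide.

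Fourth, we compare directions, expecting down with empty vector and up with NDI1. The evidence behind that prediction is slim, so we use pilot runs to establish direction, size and variability in our chamber.

Fifth, we watch NADH autofluorescence and add 1 µM rotenone. Control cells should accumulate NADH and show no further hypoxic rise. NDI1 cells should largely ignore the drug and keep responding, perhaps faster than normal.

If the matrix oxidizes reversibly only with NDI1, we have changed the compartmental pattern of ROS. Whether ROS drives the cell's response remains a separate question, because NADH is signaling as well.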